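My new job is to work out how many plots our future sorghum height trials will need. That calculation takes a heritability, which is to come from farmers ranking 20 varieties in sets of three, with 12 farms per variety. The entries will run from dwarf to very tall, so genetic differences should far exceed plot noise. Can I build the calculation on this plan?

Heritability depends on the genetic SD, and that is the weak point. With so few replicates, estimating means from ranks and then their precision-weighted spread tends to understate it once it reaches roughly twice the residual SD. I would get too low a heritability and prescribe too many plots. Perhaps this is because the tallest and shortest entries get enormous variances and hardly count.

Thirty farms per variety would do below that ratio, but mine could take over 100. Height is easy to measure, so I will send out measuring poles.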